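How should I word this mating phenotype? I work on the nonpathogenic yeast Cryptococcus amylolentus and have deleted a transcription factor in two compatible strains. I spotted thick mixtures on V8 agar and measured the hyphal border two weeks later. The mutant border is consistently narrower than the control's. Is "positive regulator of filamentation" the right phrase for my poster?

Your only measurement comes from a crowded spot's edge at two weeks, so you don't know which cross started first. In the related C. neoformans, losing a repressor can bring filaments by about 8 hours yet leave a thinner late fringe, possibly because the response also ends sooner. For now, write "narrower late fringe."

To find the direction, mix the partners equally, match cell counts between crosses, and dilute until cells lie apart but wild type still filaments. Tilt each suspension across a slide thinly coated with V8, and keep it moist. Find a time when wild type has barely begun, then compare interior filaments per microcolony at that time and twice afterward, at 100–200×.

An earlier start with more interior filaments points to a repressor, whatever the border does. A later start with fewer supports your phrase.

The evidence comes from one C. neoformans regulator, and other labs' results are mixed, so it may not transfer. Work out your species' own timing, run spots alongside, and check that overexpression does the opposite.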